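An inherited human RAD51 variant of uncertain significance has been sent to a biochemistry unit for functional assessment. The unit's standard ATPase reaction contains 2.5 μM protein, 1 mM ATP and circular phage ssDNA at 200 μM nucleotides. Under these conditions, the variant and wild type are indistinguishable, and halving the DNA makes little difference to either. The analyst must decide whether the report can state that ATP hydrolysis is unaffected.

The reaction contains 80 nucleotides per protomer, whereas a RAD51 subunit covers about three. Even the halved amount is a large excess. This matters because wild-type activity crests near stoichiometry and drops with further DNA, while a variant may drop less. A deficit of close to half can disappear, and two similar readings at high ratios do not establish full activation. The report should wait for the following work.

Begin by resetting the reference condition to 3 × 2.5 = 7.5 μM nucleotides. Bracket it, for both proteins, with a series of 0, 2.5, 5, 7.5, 10, 15, 25 and 75 μM. Leave protein and ATP unchanged. Confirm where wild type actually crests, since the optimum may depend on the buffer. The expectation applies to 37 °C, pH 7.5, 1 mM magnesium and roughly 75 mM monovalent salt.

Now read the variant's curve against that control. When it crests at the same ratio but lower, and more DNA brings no recovery, poor binding is an improbable cause. When it crests later, binding or assembly may be impaired. The analyst should then requantify both stocks, obtain an independent binding measurement and include the full titrations.

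Check the foot of each curve as well. Elevated hydrolysis without DNA can accompany a depressed maximum, and fold stimulation cannot distinguish the two unless absolute rates appear beside it.

If there is a common optimum, use it for triplicate measurements spanning roughly 5 μM to 1 mM ATP. Obtain the constants from v = kcat[E][ATP]/(Km + [ATP]), where [E] counts protomers. The standard reaction could overlook even a tripled Km.

Concealment is not established for variants generally, and this one may prove normal. Whatever the outcome, any statement about strand exchange needs a separate assay.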